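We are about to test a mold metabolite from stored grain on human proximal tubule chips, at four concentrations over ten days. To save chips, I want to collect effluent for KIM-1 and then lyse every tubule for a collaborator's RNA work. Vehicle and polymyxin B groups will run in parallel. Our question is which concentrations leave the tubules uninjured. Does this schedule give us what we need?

Give the RNA work its own chips, because you need to image the ones that supply your effluent. Ochratoxin A kills tubule cells without clearly raising KIM-1, and you need to check whether your metabolite does too. A good polymyxin B signal will not settle that.

On day ten, stain all four dose groups and both controls. Prepare 2 μM calcein AM, 4 μM ethidium homodimer-1 and 50 μM Hoechst 33342 in PBS with calcium and magnesium. Pass it through each lumen for 20 minutes at 5 μL/min, then hold at 37 °C for 10 minutes. From three or more random fields per tubule, calculate each chip's percent viability as 100 × (nuclei − dead cells) / nuclei. Check nuclear totals against vehicle to catch detachment.

Verify delivery by LC–MS/MS of the compound and its breakdown products at inlet and outlet, including a chip without cells. Treat dead or missing cells as injury whatever KIM-1 shows, and clear a concentration only when delivery is verified and both counts and marker are negative.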